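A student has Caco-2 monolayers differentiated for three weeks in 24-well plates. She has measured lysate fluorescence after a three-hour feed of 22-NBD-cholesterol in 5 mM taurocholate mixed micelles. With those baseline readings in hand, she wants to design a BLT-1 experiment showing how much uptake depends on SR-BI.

A lysate pools probe from every entry route. Let f be the fraction entering through SR-BI, and b the fraction of that route blocked. If other routes are unchanged, background-corrected readings follow:

treated/vehicle = 1 − bf.

For 80% power at two-sided 5% significance, each group needs roughly n = 16(s/bf)² independent replicates, where s is the standard deviation as a fraction of the vehicle mean. As bf approaches zero, no feasible n suffices.

Crucially, f depends on the probe. With 10 µM BLT-1, expect a ratio near 1 for NBD but below 0.4 for 21-methylpyrenyl-cholesterol. She should therefore pilot both at 5 µM, with and without inhibitor, and take bf and s from the responsive tracer. That pilot also checks whether these expectations apply to her cells, since support is narrow and laboratories report differing results.

A ratio of 1 does not establish passive entry. NBD uptake can decline in Caco-2 cells given high-dose ezetimibe and in mouse macrophages lacking SR-BI. Using it as a passive reference first requires testing carriers, ezetimibe and SR-BI or NPC1L1 knockdown.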